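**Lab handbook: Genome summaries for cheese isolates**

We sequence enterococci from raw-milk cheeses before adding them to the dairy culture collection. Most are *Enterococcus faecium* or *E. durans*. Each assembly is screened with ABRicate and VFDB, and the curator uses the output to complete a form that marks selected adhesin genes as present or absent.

Complete these steps before marking a gene absent.

1. **Identify the reference's species.** Another species' version may be too divergent to match. This probably explains why VFDB screening at 80% identity and 60% coverage can miss *ail* in all *Yersinia enterocolitica* carriers while finding it in *Y. pseudotuberculosis*.
2. **Screen a known carrier of the isolate's own species with unchanged settings.** This matters most, because a miss makes your negatives meaningless. Neither related species nor hits for other genes can substitute. The *Yersinia* problem may not extend to enterococci, and this is how you find out.
3. **Annotate with Bakta and align candidates to a same-species reference.** Annotation can recover missed genes, while alignment excludes similarly named relatives.
4. **Set cutoffs using known carriers and non-carriers.** Merely lowering them invites false positives.
5. **Compare calls with lineage and associated markers.** Disagreement can reveal a miss.
6. **Record calls, methods, database version, thresholds and controls.** Enter "undetermined" for unvalidated negatives, since the curator could otherwise mistake them for evidence of safety.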